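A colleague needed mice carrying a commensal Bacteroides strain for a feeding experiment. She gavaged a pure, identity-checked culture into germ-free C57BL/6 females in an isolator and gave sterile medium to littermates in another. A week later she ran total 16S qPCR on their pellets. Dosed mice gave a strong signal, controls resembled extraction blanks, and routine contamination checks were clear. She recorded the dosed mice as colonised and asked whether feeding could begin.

A total 16S signal arises from whichever bacteria contribute DNA to a pellet, so its meaning depends on what could be living in the mouse.

After antibiotics, native survivors can restore that signal within days without any transfer. Load then cannot confirm engraftment. It may look normal during the week a gavaged community needs to establish, or when transfer in that direction has failed altogether. Those experiments need donor and native markers, a pilot of each direction and, where speed matters, possibly co-housing with donors.

These recipients were germ-free and received one strain. There were no survivors to rebound and no complex community to assemble. A strong signal after a week, long after the inoculum would have passed through, reflects growth in the gut. The controls and contamination checks support attributing it to her strain.

Her reading is right. She should confirm that each dosed animal lies well above the blanks, record copies per gram and begin feeding, with the usual isolator monitoring.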